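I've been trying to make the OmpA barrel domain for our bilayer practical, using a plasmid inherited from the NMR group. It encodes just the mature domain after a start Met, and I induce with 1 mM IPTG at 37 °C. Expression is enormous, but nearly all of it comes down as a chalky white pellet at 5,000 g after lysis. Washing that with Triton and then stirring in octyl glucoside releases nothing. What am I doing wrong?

Your expression is working as designed. Without a signal peptide, the barrel stays in the cytoplasm and forms inclusion bodies, which octyl glucoside cannot dissolve. You need to unfold and refold it, and your Triton wash has already done much of the purification.

- Wash the pellet twice in buffer without detergent, then dissolve it in fresh 8 M urea, 20 mM Tris, pH 8.5, at about 10 mg/mL. Use 6 M guanidine if it resists, exchanging into urea before running gels.
- Spin at 20,000 g for 20 minutes and keep the supernatant.
- Dilute it 20-fold, dropwise with stirring, into 10 mM borate, pH 10, 1 mM EDTA and 0.5% LDAO. Leave it overnight at room temperature.
- Compare boiled and unheated samples on a 15% gel. Unfolded protein runs near 19 kDa, and a band that shifts on boiling indicates folding. For this short construct, the direction depends on the gel system.

If folding is poor, dilute further, warm to 37 °C or ask the NMR group for their conditions. For planar bilayers, add a little refolded protein and expect small conductances. If the practical is about folding into vesicles, dilute the urea stock directly into sonicated DLPC at around 800 lipids per protein. Freeze that stock in single-use aliquots at −80 °C, and one prep should supply several classes.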